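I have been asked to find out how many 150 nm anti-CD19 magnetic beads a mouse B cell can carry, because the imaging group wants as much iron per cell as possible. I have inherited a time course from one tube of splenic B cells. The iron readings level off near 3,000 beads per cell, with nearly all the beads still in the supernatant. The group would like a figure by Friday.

I should pellet the cells, discard the supernatant and incubate with fresh beads, repeating until washed samples show no further gain. I'll start with three 30-minute rounds at 4°C, running antigen-negative cells alongside to track nonspecific sticking. One incubation can stall at about half of capacity even with 95% of beads free, possibly because only a minority bind well and those run out. Waiting longer in that tube is therefore unlikely to help. The explanation is unproven, so if fresh beads add nothing, I'll keep the original figure.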